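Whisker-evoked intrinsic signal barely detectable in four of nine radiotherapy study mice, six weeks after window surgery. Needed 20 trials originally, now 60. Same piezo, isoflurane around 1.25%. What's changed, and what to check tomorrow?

My best bet at six weeks is dural thickening or bone regrowth under the windows. Cemented plastic windows may also lose clarity if irradiated in place. Tomorrow, run one good and one poor mouse, checking in this order:

- Compare green vessel images with baseline. Haze or blurred fine vessels implicates the window, which may need replacing or excluding.
- If it's clear, try 0.75 to 1% isoflurane with body temperature at 37°C, watching breathing and reflexes. At 1.25%, hemodynamic responses can be blunted.
- Confirm the whisker is intact and actually deflecting, and that red illumination matches baseline.

If responses stay weak through clear windows, radiation may have impaired neurovascular coupling. Evoked potentials can then separate vascular from neural loss. Have a colleague check whether the four cluster by treatment or surgery date before excluding any. If haze tracks irradiation, implant after radiotherapy next time, using separate shams as your baseline. Compare amplitudes using equal trial counts.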